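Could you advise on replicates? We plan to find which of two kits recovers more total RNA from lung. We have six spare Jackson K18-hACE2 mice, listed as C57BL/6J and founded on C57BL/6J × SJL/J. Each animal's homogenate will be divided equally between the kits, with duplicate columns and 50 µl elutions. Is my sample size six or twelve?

Before counting replicates, I'd ask whether animals with one label but two ancestral strains are really alike. Hidden inherited differences can bias a result when they fall unevenly between groups. K18-hACE2 mice can have intact Nnt despite the deletion expected of C57BL/6J, probably through their founders, so comparing cohorts can also mean comparing genotypes.

Your kits, however, receive portions of the same homogenates. Some mice may well be carriers, but each contributes equally to both sides, and you are making no claim about NNT. Genotyping would not change which kit wins.

Your sample size is six. Average the duplicate columns, calculate the difference between kits for each mouse, and report the mean of those six paired differences with its confidence interval.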